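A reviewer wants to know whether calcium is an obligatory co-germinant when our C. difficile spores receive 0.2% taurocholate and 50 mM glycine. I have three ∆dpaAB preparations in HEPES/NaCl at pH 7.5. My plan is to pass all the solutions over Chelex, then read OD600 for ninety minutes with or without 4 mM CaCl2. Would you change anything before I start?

Skip the Chelex, and compare 4 mM CaCl2 against untreated solutions with no calcium added. These spores seem to need a low-micromolar trace, probably as a cofactor. Resin might remove it, although that is untested, and make an optional signal appear obligatory. Germination without the supplement answers your reviewer.

Probe the trace separately with 0–50 µM EGTA. Take the smallest largely inhibitory dose, often around 5 µM, and run wells with and without it, each with and without equimolar CaCl2. Look for at least partial rescue and no stimulation by calcium alone.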